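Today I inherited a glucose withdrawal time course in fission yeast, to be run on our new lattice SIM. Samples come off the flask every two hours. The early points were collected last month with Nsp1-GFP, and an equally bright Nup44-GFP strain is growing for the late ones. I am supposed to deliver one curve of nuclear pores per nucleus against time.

Splicing those halves could create a step that starvation never caused. Each tagged nucleoporin gives its own reproducible count, even among equally bright subcomplex partners. I'll run the entire course with Nsp1-GFP, image a fed, stage-matched culture in every experiment, and divide by that culture's mean. If we adopt Nup44-GFP, it needs a fresh wild-type baseline over independent replicates, with the old strain imaged alongside. Evidence for these offsets comes from one species and pipeline, so that pairing will also show me their direction and size on this instrument.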